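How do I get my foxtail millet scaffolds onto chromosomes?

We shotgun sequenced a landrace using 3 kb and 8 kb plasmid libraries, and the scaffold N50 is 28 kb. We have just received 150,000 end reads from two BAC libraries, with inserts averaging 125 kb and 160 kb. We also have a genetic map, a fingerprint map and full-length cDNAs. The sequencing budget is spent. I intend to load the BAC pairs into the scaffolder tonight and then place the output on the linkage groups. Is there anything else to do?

Tonight's run would probably give you chromosomes that are far too long, with true neighbors separated. Each BAC pair reaches about five scaffolds ahead, so scaffolds 1, 6 and 11 form one chain while 2, 7 and 12 form another. Each chain records the other's sequence as gaps, and the same region is counted repeatedly. Plentiful BAC ends do not reliably cure this, and fingerprints are too coarse to untangle it.

You need to connect neighbors first, which you can do without buying any sequence.

1. Finish the plasmid scaffolding, 3 kb before 8 kb. Require at least two pieces of evidence for every join, here and below.
2. Download an independently built assembly of another foxtail millet cultivar. Even a fragmented draft helps, since its breaks mostly differ from yours.
3. Check its marker order against your genetic map, and reject it if it is substantially rearranged.
4. Align the assemblies, choosing the identity cutoff from their single-copy divergence. Chain good hits into unique anchors by dynamic programming, allowing small gaps for polymorphic repeats.
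5. Join your scaffolds wherever anchors put them consecutively on one scaffold of the other cultivar. Take order, orientation and rough gap sizes, but copy no bases, or you will corrupt the landrace's polymorphisms.
6. Now add the 125 kb BACs, then the 160 kb BACs, and finally anchor to the maps.

Afterward, compare the total span with a genome size estimated from your original scaffolds plus unassembled reads. A large excess points to interleaved chains. Plot genetic against physical marker positions, count the cDNAs that align in one piece to mapped sequence, and confirm that the unplaced remainder is gene poor.

Experience with this approach is narrow, and borrowed order can conceal real rearrangements, so inspect that marker plot on every chromosome.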